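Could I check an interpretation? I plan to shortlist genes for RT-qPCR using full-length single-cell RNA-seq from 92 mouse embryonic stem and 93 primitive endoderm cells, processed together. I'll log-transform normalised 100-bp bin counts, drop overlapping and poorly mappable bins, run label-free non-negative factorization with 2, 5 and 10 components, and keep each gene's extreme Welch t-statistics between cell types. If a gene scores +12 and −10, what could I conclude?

Your two scores mean that one component has higher weights in stem cells while another has higher weights in primitive endoderm. With 92 and 93 cells, the standard error is about 0.15 standard deviations, so +12 and −10 correspond to separations of roughly 1.8 and 1.5 standard deviations.

Keeping the extremes does inflate scores, so it is worth asking whether chance could get that far. You examine 17 components per gene, and the factorization never sees the labels. The largest null statistic would typically be around 2 for one gene, and roughly 4.5 to 5 across ten thousand genes. Sparse, skewed weights make those estimates approximate, but would not plausibly stretch them to 10 or 12. Extra components are more likely to divide a real signal and weaken it.

Another possibility is that a simple change in abundance produces both signs. Log transformation and dropout can give weakly expressing cells a different apparent profile, which may get its own component. However, a uniform increase generally raises component weights together, and patchy dropout varies between cells, so it is unlikely to give a consistent opposing score as large as 10. Plotting mean coverage by cell type alongside the two components will show whether distinct regions are responsible. This also helps if the extremes came from different factorizations.

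You can reasonably conclude that the gene is a strong candidate for differential transcript usage, with one coverage pattern favoured in each cell type. Alternative promoters, splicing, polyadenylation or a separate transcript within the locus could each explain it. The scores alone do not identify which, or give the direction or size of any change in total expression. Shortlist it, and design RT-qPCR assays for the regions that distinguish the two components, plus a shared region, since a shared amplicon alone could miss the switch.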